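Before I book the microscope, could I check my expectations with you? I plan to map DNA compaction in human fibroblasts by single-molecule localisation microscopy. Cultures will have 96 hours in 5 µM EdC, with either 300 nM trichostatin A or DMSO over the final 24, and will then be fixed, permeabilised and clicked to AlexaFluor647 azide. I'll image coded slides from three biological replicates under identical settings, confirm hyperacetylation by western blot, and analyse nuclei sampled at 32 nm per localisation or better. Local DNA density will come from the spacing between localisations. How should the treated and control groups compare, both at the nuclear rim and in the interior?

If this experiment misled you despite a good western blot and coded slides, the likeliest culprit would be labelling, because fewer fluorophores per length of DNA would look like looser DNA. Trichostatin A slows entry into S phase, so treated cells will incorporate less EdC on the final day, and none of your controls measures that directly.

However, both groups have already had 72 hours of labelling by then. With a doubling time of roughly 24 to 36 hours, about 75 to 88% of DNA strands would be labelled at that point, against 84 to 94% at 96 hours. Even complete arrest would therefore cost only around 7 to 11% of the label per unit of DNA. That could slightly exaggerate a density decrease, but it would not explain a substantial loss of dense domains. Your sampling threshold also excludes poorly labelled nuclei.

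Detection could differ too, if open chromatin clicks more efficiently. The azide dye is small and should reach both states well in permeabilised cells, and any improved access would add localisations to treated nuclei, working against the expected difference. Neither effect is likely to overturn the comparison.

You should expect treated nuclei to show lower local DNA density, with wider spacing between localisations and a more even distribution, as hyperacetylation weakens contacts between nucleosomes. Controls should show a dense band at the rim and compact interior domains separated by sparse regions. After treatment, the rim band should be less dense and the interior domains more dispersed, although the rim will probably remain denser than the interior. The clearest change should be a loss of the highest densities in both regions, and your plan is suitable for detecting it.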